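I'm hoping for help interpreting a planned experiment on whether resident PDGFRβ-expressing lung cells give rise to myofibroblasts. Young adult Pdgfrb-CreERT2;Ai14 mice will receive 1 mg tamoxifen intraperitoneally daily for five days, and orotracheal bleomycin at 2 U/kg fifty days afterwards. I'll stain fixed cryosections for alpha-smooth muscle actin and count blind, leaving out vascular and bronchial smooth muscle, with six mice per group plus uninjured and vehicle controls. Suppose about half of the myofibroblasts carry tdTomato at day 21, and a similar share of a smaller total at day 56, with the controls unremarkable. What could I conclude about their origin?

Let's follow one PDGFRβ-expressing lung cell. During the tamoxifen course, its CreER enters the nucleus and removes the stop cassette, leaving it and its descendants permanently red. It then waits fifty days while the drug clears. When bleomycin arrives, it may divide, migrate and switch on alpha-smooth muscle actin, keeping tdTomato whatever happens to its Pdgfrb expression.

Now we follow a neighbour that only turns on Pdgfrb after injury. Could it become red too? It would need residual tamoxifen, which can linger for a few weeks, but fifty days after this modest course leaves a comfortable margin. Ai14 can also recombine without tamoxifen, but leak large enough to explain half the myofibroblasts would be obvious in vehicle-treated mice, particularly those given bleomycin. With unremarkable controls, we can set that aside.

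Could our cell have been labelled without expressing PDGFRβ in the first place? Substantial ectopic driver activity would be needed, and we have no reason to expect it, although PDGFRβ staining of uninjured sections would confirm the match. We should simply remember that genuine expression includes some fibroblasts and smooth muscle as well as pericytes. That limits what we call the founders, but your question is about PDGFRβ-expressing cells, which is what we have marked.

So we can conclude that resident cells expressing PDGFRβ before injury give rise to about half of the myofibroblasts at day 21, and account for a similar share of those remaining at day 56. The steady share suggests that labelled and unlabelled myofibroblasts decline roughly in proportion, without telling us whether they die or lose actin expression. The unlabelled half could come from other lineages or from PDGFRβ cells that escaped recombination, so half is, if anything, an underestimate. The result supports a major contribution from the PDGFRβ lineage, without assigning it specifically to pericytes.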